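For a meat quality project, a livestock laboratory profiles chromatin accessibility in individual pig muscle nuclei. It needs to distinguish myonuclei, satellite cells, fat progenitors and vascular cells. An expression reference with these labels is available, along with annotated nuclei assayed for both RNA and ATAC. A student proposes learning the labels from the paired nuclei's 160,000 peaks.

**Which features might classify better?** Gene activity scores might. Sum fragments within each gene and its upstream 2 kb, process paired and unlabelled nuclei identically, and still route the labels through the paired data.

**Why would discarding enhancer information help?** Individual peaks mostly read zero in a nucleus. Aggregation probably cancels more noise than it loses signal, a benefit that remains even when matching RNA features is unnecessary.

**How could the student confirm this?** Support outside human marrow is lacking, so compare both representations on withheld paired nuclei, averaging error across types.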